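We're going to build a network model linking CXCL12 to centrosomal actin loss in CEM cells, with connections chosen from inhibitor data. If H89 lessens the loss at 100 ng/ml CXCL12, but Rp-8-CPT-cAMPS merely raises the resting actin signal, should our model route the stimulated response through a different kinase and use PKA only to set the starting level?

That would remove a connection on misleading evidence. In CEM cells, Rp-8-CPT-cAMPS spares actin loss at 100 ng/ml CXCL12 but partly inhibits it at 25 ng/ml. Collect five-minute readings at 0, 25 and 100 ng/ml, after 30 minutes with vehicle or 200 µM antagonist. Because the drug lifts resting actin, calculate every drop from that treatment's own zero-chemokine value. A reduced drop, alongside a clear vehicle response, counts as inhibition even though some loss remains. Keep PKA in the stimulated pathway and fit the model using all three doses.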